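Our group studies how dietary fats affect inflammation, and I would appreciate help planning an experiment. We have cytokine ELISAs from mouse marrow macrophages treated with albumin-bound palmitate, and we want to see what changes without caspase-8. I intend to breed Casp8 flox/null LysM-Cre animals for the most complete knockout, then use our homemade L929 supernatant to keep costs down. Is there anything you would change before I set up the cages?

I would change both choices, since together they risk giving you plates of undeleted cells. Early myeloid progenitors depend on caspase-8. Leaving them one excision away from losing it may kill those that recombine and enrich those that don't. A second floxed copy may shift the loss to a safer stage.

1. Leave out the null allele. Breed flox/flox LysM-Cre animals and use their Cre-negative flox/flox siblings as controls.
2. Grow the marrow in DMEM containing 10% fetal calf serum, 2 mM glutamine, 1 mM pyruvate, antibiotics and 100 ng/mL recombinant M-CSF. That is roughly five times the usual dose, but don't economize until you have compared deletion and yield at lower doses.
3. Keep Ripk3 intact and omit necrostatin-1 during differentiation. Such rescue could suppress the inflammation you want to measure.
4. Replate on day 6 and add palmitate on day 7. Measure LDH too, as deficient cells die more even at rest.

Findings differ among labs, and the separate contributions of genotype and medium are unknown. Try them together first, checking cell numbers, macrophage markers, and deletion by PCR and immunoblot.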